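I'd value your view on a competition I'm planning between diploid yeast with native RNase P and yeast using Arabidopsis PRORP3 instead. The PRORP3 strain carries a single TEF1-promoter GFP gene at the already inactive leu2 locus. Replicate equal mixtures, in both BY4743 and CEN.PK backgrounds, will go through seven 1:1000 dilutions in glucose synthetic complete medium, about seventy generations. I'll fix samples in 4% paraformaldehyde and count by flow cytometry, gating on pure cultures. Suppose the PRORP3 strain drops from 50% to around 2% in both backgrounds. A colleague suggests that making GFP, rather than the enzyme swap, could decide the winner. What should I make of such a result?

Let's first turn the drop into a fitness difference. The ratio of PRORP3 to native cells goes from 1:1 to about 1:49. The natural log of 49 is 3.9, so over seventy generations we have a disadvantage of roughly 5.5% per generation.

Could GFP cost that much? Making an unneeded protein does use resources, and TEF1 is a strong promoter, but we have one copy in a diploid. A rough expectation is a cost of 1% or less. At 1%, we would finish with about 33% labelled cells, and even at 2% we would have about 20%. The label would need to be several times more costly than is likely. Inserting it at an already inactive leu2 locus also destroys no useful function.

Could we instead be miscounting green cells as unlabelled? Paraformaldehyde can dim GFP, but identically fixed pure cultures will show whether the populations separate, and the starting mixture should read 50%. Loss of the single gene by mitotic recombination is far too rare to convert most of the population.

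So we should read this result as a real competitive disadvantage of the PRORP3 replacement in this medium and transfer regime, seen in both backgrounds. GFP may contribute a little, but it is very unlikely to decide the winner. If we want the precise cost of the swap, we can compete labelled against unlabelled native cells and subtract that effect, probably leaving roughly 4.5 to 5.5% per generation.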